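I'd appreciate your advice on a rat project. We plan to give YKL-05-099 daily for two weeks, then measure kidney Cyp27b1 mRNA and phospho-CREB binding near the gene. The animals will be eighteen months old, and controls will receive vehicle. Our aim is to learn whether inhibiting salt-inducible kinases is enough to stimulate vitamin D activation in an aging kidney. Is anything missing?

Add serum parathyroid hormone (PTH) measurements and an SK-124 group. In young mice given one dose, YKL-05-099 raises PTH, which probably explains the accompanying phospho-CREB increase at Cyp27b1 enhancers. SK-124 recruits the coactivator CRTC2 there without either change. If your rats respond similarly, you could mistake hormonal stimulation for evidence that kinase inhibition is sufficient.

That mouse pattern is a reason to check, since your species, age and schedule differ and results are mixed between labs.

Start with SK-124, establishing a suitable rat dose and harvest time, and give each inhibitor its own vehicle group. Sample PTH 0.5, 1 and 3 hours after the first and last doses and at necropsy. Measure FGF23 too, because it suppresses the gene. Include a PTH-injected reference group, and immunoprecipitate CRTC2 alongside phospho-CREB.

A PTH rise in controls means changing the vehicle or handling, while one confined to a drug means blocking the hormone or switching inhibitors. Attribute to the kinases only the induction that also appears in rats whose PTH remains at control levels.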